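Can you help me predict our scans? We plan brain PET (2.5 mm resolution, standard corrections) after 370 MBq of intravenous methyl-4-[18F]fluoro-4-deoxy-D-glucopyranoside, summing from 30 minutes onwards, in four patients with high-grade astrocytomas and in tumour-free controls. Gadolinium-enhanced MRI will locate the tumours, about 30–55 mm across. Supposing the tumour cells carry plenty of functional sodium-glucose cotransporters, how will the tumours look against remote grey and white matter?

Let's follow what we inject. The methyl group makes this sugar a substrate for sodium-glucose cotransporters but a very poor one for GLUT1, so it barely crosses an intact blood-brain barrier. The fluorine label preserves cotransport, and the tracer mass is far too small to saturate it. Saline adds negligible sodium, and gadolinium neither competes for transport nor meaningfully attenuates the photons. Enhancement does show us where a leaky barrier lets tracer reach tumour cells.

Could we just be seeing blood? If we allow roughly 5–10% blood volume in tumour and 2–5% in normal brain, vessels give some contrast, but contribute only about a tenth of the blood concentration at most. Plentiful working cotransporters concentrate tracer inside cells, so by 30 minutes tissue uptake should comfortably exceed that. Passive leakage also contributes, so brightness alone won't measure transporter activity. With 30–55 mm tumours and 2.5 mm resolution, blurring matters mainly in thin rims.

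We should see clearly bright tumours against nearly blank grey and white matter, probably with several-fold or greater contrast. Uptake should broadly follow viable enhancing tissue, sparing necrotic centres and possibly missing infiltration behind an intact barrier. Control brains should look dark apart from blood in the large vessels and venous sinuses.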